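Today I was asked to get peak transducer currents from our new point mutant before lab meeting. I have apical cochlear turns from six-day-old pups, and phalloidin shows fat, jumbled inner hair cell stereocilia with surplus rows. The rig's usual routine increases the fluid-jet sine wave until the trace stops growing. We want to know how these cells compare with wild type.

I cannot trust a plateau from bundles like these. Some channels may remain shut, and more oscillation could break the rows apart first. Better to freeze the sine wave at a harmless level and run burst, excitatory step, identical burst, nudging up only the step. For each genotype I'll calculate I2/I1, the second burst's peak-to-peak current over the first's. Anything reproducibly above one suggests the usual routine reads low. The technique is barely tested, so I'll also omit the step to see whether repetition alone explains the increase.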